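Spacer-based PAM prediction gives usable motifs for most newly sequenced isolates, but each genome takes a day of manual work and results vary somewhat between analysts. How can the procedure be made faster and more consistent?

Turn the procedure into one Snakemake or Nextflow pipeline with fixed settings, and have analysts review only flagged genomes. Differences usually arise from array orientation, hit filtering and database choice, so pin those along with software versions.

Call arrays and subtypes with CRISPRCasTyper and check orientation with CRISPRDirection. Before searching, compare the distinct spacers in each repeat family and flag several consecutive, nearly invariant bases at either end for return to the repeat. In short arrays, callers can leave repeat bases in every spacer, which makes real targets fail the filter and can hide the PAM. Search a local phage and plasmid collection, such as IMG/VR plus PLSDB, using blastn-short with word size 7 and dust off. Start by allowing no gaps and up to three mismatches across the whole spacer, excluding hits within CRISPR arrays. Extend alignments to full spacer length, extract ten strand-corrected bases on each side, and weight each spacer equally so that heavily sequenced phages don't dominate. Build one logo per repeat family and call the consensus by a fixed rule.

Flag results with fewer than about ten matched spacers, uncertain orientation, unusual repeat lengths or a motif on the unexpected side. For sparse hits, pool spacers from relatives with nearly identical repeats and PAM-recognizing proteins.

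If you process only occasional genomes, Spacer2PAM with agreed settings takes less setup. An experimental PAM library is better when matches are lacking or you need the full range of functional motifs.

Before switching, run ten previously analyzed genomes, including some with experimentally established PAMs, and keep them as a test set for every update.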